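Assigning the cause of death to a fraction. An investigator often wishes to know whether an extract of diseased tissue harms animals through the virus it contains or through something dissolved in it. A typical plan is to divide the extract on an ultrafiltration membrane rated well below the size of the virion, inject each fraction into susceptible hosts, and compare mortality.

Removing most of a virus can leave a lethal dose. Approximately 5% of OsHV-1 genomes can traverse a 750 kDa hollow-fibre module, conceivably owing to pore variation, and the permeate kills injected young oysters.

Clearance must therefore be demonstrated for each system. Filter undiluted extract, reconstitute the fractions to the original volume, and determine the residual dose by qPCR. Inject permeate alongside feed and diluent controls, monitor mortality, and examine survivors for virus. For OsHV-1, begin with 750 and 500 kDa modules in series. Until the permeate passes this assay, interpret it as a viral inoculum.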